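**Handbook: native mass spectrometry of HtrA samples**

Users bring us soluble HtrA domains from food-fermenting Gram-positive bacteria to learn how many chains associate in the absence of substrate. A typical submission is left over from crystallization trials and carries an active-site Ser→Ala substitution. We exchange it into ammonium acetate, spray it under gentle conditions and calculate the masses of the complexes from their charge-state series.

1. Request wild type with identical tags and boundaries, because Ser→Ala can itself promote assembly. Removing bound peptides leaves that possibility open.
2. Confirm full length and β-casein cleavage, since only intact, active enzyme counts. Inactivation may be unnecessary for purification.
3. Spray both at matched concentrations and settings. The effect is known from one enzyme, so yours needs checking.
4. Assign the resting state from substrate-free wild type, labeling mutant-only complexes as mutant-associated. Accept monomers, confirming them in solution, because these ectodomains need not form trimers.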